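A dark band at the rim of the optic nerve's supporting plate can look like a tear on an eye scan. Sometimes collagen has simply changed the light's polarization to one the scanner cannot detect. Averaging frames or switching viewing planes preserves the band, since every view uses that detector.

Yeast growing beside a toxin producer can elongate without dying. Clear zones, death stains and colony counts then all report no response, because each asks only about growth or survival. The mechanisms differ, but in both fields several checks have one blind spot.

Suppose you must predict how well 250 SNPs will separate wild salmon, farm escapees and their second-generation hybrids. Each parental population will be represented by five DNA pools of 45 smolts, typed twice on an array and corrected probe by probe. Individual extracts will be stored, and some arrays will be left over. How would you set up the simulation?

Begin by asking whether one fault could affect all the inputs. If so, comparing them with one another will offer false reassurance.

- **Apparent confirmation:** Viewing planes and killing assays correspond to replicate and holdout pools.
- **What escapes detection:** Altered light and altered shape correspond, probably, to rare alleles in pooled DNA.
- **The mistake:** A false tear and a missed response correspond to inflated Fst and overstated power.
- **The outside check:** Recording both polarizations and examining cells correspond to genotyping single fish.

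Unlike a better eye scan, a subset of individual genotypes won't repair the whole picture, so the simulation also needs a safety margin.

Even corrected pools can exaggerate divergence. Use the spare arrays to type pool members individually, avoiding calibration fish if possible, and see how much higher pooled Fst is against the same reference population. Convert pooled 0 and 1 to 0.025 and 0.975. In both populations, replace each frequency f with the first Beta(kf, k(1 − f)) draw that narrows the gap between them. Start with k = 200, reducing it until panel Fst loses at least what pooling added.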